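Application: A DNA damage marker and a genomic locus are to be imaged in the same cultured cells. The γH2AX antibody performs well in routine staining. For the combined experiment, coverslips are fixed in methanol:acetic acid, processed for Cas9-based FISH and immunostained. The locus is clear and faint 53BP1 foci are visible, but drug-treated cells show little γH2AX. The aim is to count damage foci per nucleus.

The acid has probably removed histones before the antibody could bind, and lingering 53BP1 does not rule this out. Start again with new cells. Use methanol alone for 5 minutes at −20°C, finish primary and fluorescent secondary staining, and only then apply 1:1 methanol:acetic acid for 20 minutes at −20°C. Wash and continue to FISH. Finished staining withstands acid without crosslinking, keeping its counts even if contrast and measured colocalization weaken. Because success varies among laboratories, verify your counts against methanol-only cells at a low drug dose.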